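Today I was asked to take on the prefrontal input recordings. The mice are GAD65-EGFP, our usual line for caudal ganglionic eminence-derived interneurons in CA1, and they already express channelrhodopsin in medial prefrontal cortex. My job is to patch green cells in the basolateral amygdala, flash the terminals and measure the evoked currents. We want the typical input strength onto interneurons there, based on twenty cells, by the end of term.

I cannot carry my trust in this line over from CA1. Perhaps a third of my amygdala targets will be principal neurons, and their currents would distort the average. Since that number is uncertain, I will first count how many green cells stain for CaMKII in several mice. Meanwhile I will plan on at least thirty recordings and fill them all. Sparse spines and VGAT-positive boutons will qualify a cell as an interneuron. Spiny, pyramidal-like, CaMKII-positive cells get their own column, as does anything I cannot resolve, however it fires.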